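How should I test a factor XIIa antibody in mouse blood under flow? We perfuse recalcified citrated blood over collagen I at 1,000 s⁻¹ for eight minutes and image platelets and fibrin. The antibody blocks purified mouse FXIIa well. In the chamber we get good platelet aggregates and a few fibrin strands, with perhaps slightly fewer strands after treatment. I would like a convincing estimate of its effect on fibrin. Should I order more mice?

The usual choice is plain collagen, because tissue factor (TF) is expected to bypass FXIIa, but collagen yields so little fibrin in eight minutes that even a good inhibitor has little to remove. Fibrin on immobilised TF can remain partly FXIIa-dependent, so adding TF can reveal a larger absolute effect. Change the surface before ordering mice.

1. Coat paired 2 µL spots of fibrillar collagen I at 50 µg/mL. After an hour, rinse, overlay the downstream spot with about 500 pM TF, and block. That spot is your primary readout.
2. Titrate TF with vehicle and corn trypsin inhibitor (CTI), aiming for vehicle fibrin that accumulates mainly between four and eight minutes.
3. From each blood pool, compare vehicle, antibody, CTI (40 µg/mL at collection), inactivated factor VIIa (1 µM), and both reference blockers together.
4. Just before the chamber, mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂. Keep your shear and duration.
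5. Image every two minutes, threshold fibrin above platelet-bound fibrinogen, and record time to first fibrin.
6. For each pool and surface, calculate Δ = vehicle coverage − inhibited coverage, then Δ(with TF) − Δ(without TF). Report baselines, and avoid percentage inhibition near background.

TF should accelerate fibrin formation, inactivated factor VIIa should suppress it, and the combined blockers should outperform either alone. If CTI does nothing, adjust TF before judging the antibody. Inhibition on TF does not by itself imply an off-target action.

The evidence is limited and comes from human blood, and results differ between labs, so confirm the pattern with CTI in your mice. Do not assume it for venous shear, soluble TF, denser TF coatings or static plasma assays.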